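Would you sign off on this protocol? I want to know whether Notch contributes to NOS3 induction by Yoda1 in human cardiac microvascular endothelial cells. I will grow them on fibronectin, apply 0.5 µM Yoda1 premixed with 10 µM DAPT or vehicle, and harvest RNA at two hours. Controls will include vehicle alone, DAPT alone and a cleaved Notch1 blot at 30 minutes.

Your controls can show that the drug hits its target, but your inference needs it to miss everything else that drives the response. Otherwise, collateral effects pass for target function. Guanidine, used to inhibit the yeast chaperone Hsp104, can stall colonies at room temperature, possibly by disturbing sterol synthesis, although yeast grow without Hsp104.

For you, the vulnerable bystander is stimulated calcium entry. Neither the DAPT-only wells nor the blot reports on it, so you could mistake a weaker stimulus for a requirement for Notch.

I would hold off, because that premix gives about 30% less calcium entry than Yoda1 alone. A modest fall in NOS3 induction would leave your question open. Add a parallel plate loaded with 2 µM fura-2-AM, apply the same mixtures, and compare the integrated 340/380 responses above baseline. Also include 5 µM GI254023X in all three assays. This ADAM10 inhibitor curbs Notch1 cleavage with no detectable cost to calcium entry, so induction that needs the pathway should decline with it as well.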